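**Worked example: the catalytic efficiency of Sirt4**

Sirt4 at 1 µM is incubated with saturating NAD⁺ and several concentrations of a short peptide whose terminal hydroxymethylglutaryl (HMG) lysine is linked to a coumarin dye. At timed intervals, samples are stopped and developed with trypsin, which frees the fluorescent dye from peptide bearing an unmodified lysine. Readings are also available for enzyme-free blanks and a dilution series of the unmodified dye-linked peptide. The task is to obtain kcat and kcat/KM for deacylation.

The analysis of any sirtuin assay begins with identifying the molecule behind the signal. When that molecule is nicotinamide or NAD⁺, the combination of Sirt4 and HMG peptide needs care. The peptide stimulates NAD⁺ hydrolysis without deacylation, and less than half of the cofactor turnover may yield product. In the present assay, however, dye is released only from peptide that has already lost its HMG group. Unproductive hydrolysis generates no fluorescence, so the ordinary calculation applies.

1. Subtract the matching enzyme-free blank from each reading. This removes the fluorescence of the intact substrate and of any unmodified peptide in the stock.
2. Plot the fluorescence of the standards, developed in the same way, against concentration. Use the slope to convert sample readings within the linear range into product concentrations.
3. For each substrate concentration, plot product against time. Take the initial rate v from the straight portion, preferably below about 10% conversion.
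4. Fit v = Vmax[S] / (KM + [S]) by nonlinear regression, using substrate concentrations on both sides of KM.
5. Divide Vmax by the enzyme concentration to obtain kcat, and divide kcat by KM to obtain the catalytic efficiency.

Suppose, for illustration, that the fit gives a Vmax of 0.6 µM per minute and a KM of 50 µM. With 1 µM enzyme, kcat is 0.6 min⁻¹, or 0.01 s⁻¹. The efficiency is then 0.01 s⁻¹ divided by 50 × 10⁻⁶ M, which is 200 M⁻¹ s⁻¹.

These constants already describe deacylation of the dye-linked peptide. Multiplying them by a factor for wasted NAD⁺ would understate the enzyme's activity, because that turnover was never counted. Report them as fitted, with their uncertainties, the substrate, the temperature and the NAD⁺ concentration.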